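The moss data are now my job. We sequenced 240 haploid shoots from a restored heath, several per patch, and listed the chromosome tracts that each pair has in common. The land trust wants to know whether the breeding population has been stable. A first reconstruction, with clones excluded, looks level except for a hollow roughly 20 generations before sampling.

Neighbouring shoots could be siblings. Their tracts, under 1.5 generations old, can help create this IBDNe hollow however well I call them. A stricter length cutoff would spare them and worsen the deeper history. Removing them by age erases much of the dip, but only simulations supply ages.

My fallback is to calculate shared length over map length and thin related shoots at several thresholds, down to about a quarter. Reports from other labs conflict and this thinning is unvalidated, so I must try it on a simulated stable moss population first. I won't claim a crash without site records.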